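A pharmacologist would naturally assume that cells growing normally with a mutated kinase have a healthy enzyme. Yet a mutation introduced to confer drug resistance can weaken the enzyme without slowing growth, probably because another kinase takes up its work.

A cell biologist might similarly dismiss the protease plasmin when blocking it fails to stop a surface protein, annexin A2, from being clipped. But a second protease leaves a fragment of almost the same size. Both observers are watching an endpoint that something else can maintain.

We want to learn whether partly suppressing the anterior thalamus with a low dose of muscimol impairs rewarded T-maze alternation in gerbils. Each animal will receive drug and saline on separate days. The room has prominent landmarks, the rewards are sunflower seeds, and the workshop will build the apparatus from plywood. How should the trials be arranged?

| Weakened component | Possible substitute | Endpoint |
|---|---|---|
| Mutated kinase | Backup kinase | Growth |
| Plasmin | Second protease | Clipped protein |
| Thalamic spatial processing | Each arm's grain, feel and smell | Alternation |

A stationary maze could therefore understate the impairment. It can in rats, probably through such substitution, but for gerbils this is a suspicion. Unlike a protease, the substitute here spans several senses, so wiping away odor is insufficient.

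Check by running both standard and rotated trials:

- Build a rotatable, symmetrical cross, blocking north and always starting from south.
- Begin with the rat schedule of about twelve standard sessions and at least four drug-free rotation sessions.
- Between sample and choice, turn the maze 90° or 180°, varying angle and direction unpredictably, and reset the block.
- Reward the room location opposite the sample, whichever arm occupies it.
- Match delay and handling, and test whether the drug's effect is larger with rotation.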